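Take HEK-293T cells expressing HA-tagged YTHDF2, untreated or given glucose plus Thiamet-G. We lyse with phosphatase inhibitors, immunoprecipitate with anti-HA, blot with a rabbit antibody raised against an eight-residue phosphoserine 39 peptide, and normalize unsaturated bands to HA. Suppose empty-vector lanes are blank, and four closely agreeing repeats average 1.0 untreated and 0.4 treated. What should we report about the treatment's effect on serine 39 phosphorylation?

Your blank empty-vector lanes show that the band depends on HA-YTHDF2, and normalizing unsaturated bands to HA accounts for expression and recovery. What those controls leave open is whether the antibody also binds unphosphorylated YTHDF2 or another phosphosite. Binding to the unphosphorylated protein would add a roughly constant signal per HA, which would shrink a real decrease and could not create one. For example, if 0.2 of each reading were background, the true fall would be 75%. To explain the result through another phosphosite, that site would have to supply at least 60% of the untreated signal and respond strongly to treatment. That is unlikely for an antibody raised against the serine 39 phosphopeptide, and an S39A lane would document the specificity if you haven't already done so.

Because glucose plus Thiamet-G raises O-GlcNAcylation, I also considered whether a neighboring sugar could hide the epitope while the phosphate remained. On a denatured blot, the sugar would need to lie within or immediately beside the short sequence recognized. An eight-residue peptide extends only a few residues around serine 39, and the nearest other serine or threonine, Thr49, is ten residues away, so masking is unlikely. Sugar on serine 39 itself would exclude phosphate, which would be a real loss of phosphorylation.

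I would report that glucose plus Thiamet-G reduced serine 39 phosphorylation of HA-YTHDF2 in HEK-293T cells by about 60%, to 0.4 of the untreated level, as measured by phosphospecific immunoblot normalized to HA in four experiments. This is a relative change and does not give the fraction of molecules phosphorylated. It is consistent with O-GlcNAcylation opposing phosphorylation at this site, although it does not establish that sugar on YTHDF2 itself is responsible.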